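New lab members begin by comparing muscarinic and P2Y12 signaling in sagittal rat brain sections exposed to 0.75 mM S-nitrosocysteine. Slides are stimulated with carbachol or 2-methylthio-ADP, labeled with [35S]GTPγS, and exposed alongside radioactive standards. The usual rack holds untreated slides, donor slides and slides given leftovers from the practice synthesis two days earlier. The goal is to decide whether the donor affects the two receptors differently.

Each slide's signal reflects everything in its bath, including whatever a donor becomes as it decays. Fresh CysNO raises muscarinic and lowers P2Y12 responses, but leftovers exposed to light and air can virtually extinguish both, concealing the distinction. The active species is unknown, and this has been observed only qualitatively.

1. Synthesize donor immediately before treatment and keep it dark, so that you test the intact compound.
2. Label leftover slides as an experimental group. Lost absorbance at 335 nm does not demonstrate inactivity.
3. Add pH-matched vehicle slides and an adenosine A1 agonist. Fresh donor mostly spares A1, so failure of all three responses marks the leftovers as an unsuitable control. Use them as one only if they match vehicle and untreated slides.
4. Subtract each group's own basal binding, which donor can raise, and express the remainder as a percentage of untreated net binding.
5. Check that 1 mM dithiothreitol during labeling cancels the fresh effects, and that fresh S-nitrosoglutathione mimics them while nitroprusside and 8-bromo-cGMP do not. This pattern points to S-nitrosylation but cannot dismiss S-thiolation.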